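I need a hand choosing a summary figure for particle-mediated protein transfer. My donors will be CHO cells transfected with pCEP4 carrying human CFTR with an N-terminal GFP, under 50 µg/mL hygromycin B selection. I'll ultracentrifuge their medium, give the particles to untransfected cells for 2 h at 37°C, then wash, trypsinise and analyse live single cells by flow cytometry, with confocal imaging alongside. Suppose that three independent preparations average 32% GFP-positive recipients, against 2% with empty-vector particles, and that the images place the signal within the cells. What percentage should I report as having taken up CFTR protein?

Let's imagine our figure proved wrong despite clean controls, and trace it backwards. The cytometer and microscope both detect GFP, so the step neither checks is whether GFP is still attached to CFTR. Donors could package a cleaved fluorescent fragment, which empty-vector particles wouldn't reveal. To change our percentage much, though, many positive cells would have to receive fragments with essentially no fusion protein. We're expressing a membrane-anchored fusion and pelleting membrane particles, which leaves unenclosed soluble GFP behind. Some cleavage is possible, but nothing here suggests that it dominates. An anti-GFP blot of the pellet would distinguish the roughly 200 kDa fusion from free GFP at 27 kDa.

Could we instead be seeing new protein made from transferred plasmid or mRNA? Two hours leaves little time for entry, cargo release, synthesis and fluorophore maturation, so this is unlikely to turn an appreciable share of cells positive. Ready-made protein is the much likelier source, and trypsinisation together with the images supports its being inside.

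We might also ask whether the tag disrupts surface delivery or chloride conductance. N-terminal GFP is generally well tolerated by CFTR, and even an inactive channel would still have been taken up. That would only matter if we were claiming functional transfer.

So we subtract the 2% background from 32% and report that about 30% of live recipient cells took up detectable GFP-CFTR within two hours. We should give both raw percentages alongside it, with the spread across the three preparations.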